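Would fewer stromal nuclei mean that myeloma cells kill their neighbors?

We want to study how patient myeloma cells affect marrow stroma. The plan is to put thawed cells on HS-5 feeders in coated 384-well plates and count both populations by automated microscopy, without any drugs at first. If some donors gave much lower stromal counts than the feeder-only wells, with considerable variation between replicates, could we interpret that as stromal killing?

Comparing counts with feeder-only wells is standard, but it can't distinguish dead stroma from stroma that has lifted and clumped. Thawed pediatric acute leukemia cells can detach immortalized mesenchymal feeders in serum-free 1536-well cultures while feeder-only wells stay intact. Stromal counts drop and replicates scatter, probably because software struggles with clumps. For myeloma on coated plates, that is a risk to check.

Look at the actual cocultures for holes and dense mixed aggregates. If you find them, distrust the counts and try conditioned medium, which helps with acute myeloid leukemia but needs testing in your system.

Rinse spare 70% confluent feeders with PBS, leave assay medium on them for three days, then collect and spin it. Divide one thawed aliquot between fresh medium and one third conditioned medium, using replicates on a single plate and matching feeder-only additions. Photograph at 24 and 96 hours. If only the fresh cocultures lift, you have a fix for that sample.

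Assess killing with a death stain in cocultures whose layer stays attached.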